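# Let cells settle before testing whether an adhesion protein restrains migration

When a transwell assay tests whether a cell–cell adhesion protein restrains migration, seeding can decide the result. In serum-starved A375 human melanoma cells, densely settled controls migrate less than NECTIN1 knockouts. Controls seeded sparsely, or exposed to the gradient immediately, migrate about as much as the knockouts. The usual practice of placing freshly dissociated cells directly above attractant can therefore give a false negative.

## Why it happens

Sparse or unsettled controls probably migrate more because they lack adherens junctions. Serum starvation induces these junctions in control A375 cells but not in NECTIN1-deficient cells, and junctions require contact between neighbours.

## What to do

1. Seed 40,000 cells per 6.5 mm insert with 8 µm pores. At 4,000 cells, expect to lose most of the difference.
2. Let them settle on the insert for 12 hours without serum. Leave out IGF1 and insulin, because they suppress junction formation in A375.
3. Start the gradient by moving the insert into a well containing medium with serum. Allow A375 cells 6 hours to migrate.

## How to check

At transfer, use spare inserts to confirm that controls are viable, stain for junctions and count cells that have already crossed.

In a new system, run both genotypes densely, with and without settling, keeping total starvation equal. Compare absolute counts, subtracting cells that crossed before transfer. If settling lowers control migration and opens a gap, immediate seeding was hiding an effect. If the same gap appears both ways, settling is unnecessary. No gap either way is a credible negative for those conditions if migration is measurable and the controls have junctions. If they have none, the assay has not tested restraint by junctions.

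## How far it reaches

The dense, settled, starved assay also reveals increased migration after NECTIN1 knockdown in several other human melanoma lines, with 6 to 24 hours of migration depending on the line. Check first whether settling and density matter in lines other than A375, or for other adhesion proteins. Pilot both protocols even in cells that form no junctions, since settling also allows recovery, attachment and matrix deposition.

## Choosing the protocol

Immediate or sparse seeding is right for asking how dissociated single cells follow a gradient, and a reproducible difference found that way stands for those conditions. When the question is whether cell–cell adhesion restrains migration, run the dense, settled assay and confirm junctions in the controls before accepting a negative result.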